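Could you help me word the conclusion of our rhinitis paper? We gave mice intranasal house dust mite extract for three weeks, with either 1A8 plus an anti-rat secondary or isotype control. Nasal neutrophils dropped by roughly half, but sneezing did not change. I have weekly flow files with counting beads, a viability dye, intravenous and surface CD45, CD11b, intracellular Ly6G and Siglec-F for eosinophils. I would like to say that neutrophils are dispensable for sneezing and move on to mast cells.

Your conclusion depends on which neutrophils survived. The nose holds Siglec-F+ and Siglec-F− neutrophils, and weeks of this regimen can suppress the former more reliably than the latter. A halved total could mean that both were halved or that one was left almost intact.

Reopen the files and select live, single CD11b+ leukocytes that are positive for intracellular Ly6G and negative for intravenous CD45. Do not discard Siglec-F+ events first, since only the Ly6G− ones are eosinophils. Divide the neutrophils by Siglec-F against a fluorescence-minus-one control.

For each subset in each week, calculate percent depletion as 100 × (1 − mean treated count / mean count in that week's controls). Report confidence intervals, absolute counts and percentages beside the totals.

If only Siglec-F+ cells stayed low, write that sneezing persisted despite their reduction and that a role for Siglec-F− cells remains open. Calling neutrophils dispensable requires both subsets to have been well depleted throughout.

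Evidence for uneven depletion is limited and varies between laboratories, so let your own counts decide the wording before you drop neutrophils.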